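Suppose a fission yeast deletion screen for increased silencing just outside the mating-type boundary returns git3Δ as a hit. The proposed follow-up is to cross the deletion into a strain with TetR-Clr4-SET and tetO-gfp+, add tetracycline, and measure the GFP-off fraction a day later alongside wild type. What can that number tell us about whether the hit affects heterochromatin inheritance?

Start from how a cell comes to be counted as off. It must first be silenced by the tethered methyltransferase, and it must then keep that state after tetracycline releases the tether. Ignoring cells that become silent later, and any growth differences between on and off cells, we can write

F(t) = F(0) × R(t).

Here F is the off fraction, and R is the share of the initially off population that remains off at time t.

A low F(t) can therefore come from a poor start, even with intact inheritance. The tempting solution is to calculate F(t)/F(0) and compare R between strains.

However, R depends on both the cell's ability to pass on silent chromatin and the chromatin it had to begin with. Being below a GFP gate does not show that two cells carry equivalent chromatin. Division removes the factor F(0), but leaves the influence of the starting state inside R. A difference in R can be assigned to inheritance only if the starts are comparable.

For git3Δ, expect that condition to fail. The deletion lowers Epe1 and increases silencing at the native boundary, yet it weakens silencing of this reporter before release, for an unknown reason.

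The procedure follows from this.

1. Before adding tetracycline, grow the mutant beside the wild-type reporter in normal glucose.
2. Measure both with the same cytometer settings and size gate, so that a difference belongs to the cells.
3. Compare whole GFP distributions, since a single off fraction discards information about the starting state.
4. Repeat the comparison. If the mutant is reproducibly shifted toward higher GFP, report an initial silencing defect and leave inheritance unresolved in this assay.

To pursue the hit, use ago1Δ cells, which lack RNAi and depend on inheritance for pericentric silencing. There, epe1Δ restores otr::ura4+ silencing and git3Δ partially restores it. Make that cross the follow-up for the inheritance question.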